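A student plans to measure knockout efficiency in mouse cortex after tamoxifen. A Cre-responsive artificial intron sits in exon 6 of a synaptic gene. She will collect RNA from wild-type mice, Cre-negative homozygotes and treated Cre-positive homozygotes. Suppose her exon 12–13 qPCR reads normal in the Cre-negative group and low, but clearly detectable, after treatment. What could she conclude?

Her signal comes from every transcript containing exons 12 and 13, regardless of what happened at exon 6.

**Does the normal reading prove that the allele is harmless before Cre?**

It does not. The cassette's donor can join exon 7 directly, removing the back portion of exon 6. An affected allele does this in a minority of messages before Cre and nearly every message after it. Her assay counts these too.

**What should she measure?**

She needs qPCR across the exon 6–7 boundary alongside her original assay. For each, she subtracts the reference gene's Ct, then the wild-type mean of that difference, giving ΔΔCt. Percent of wild type is 100 × 2^(−ΔΔCt). A lower value at exon 6–7 points to missing sequence.

**Does the leftover signal mean that tamoxifen worked poorly?**

It need not, since fully recombined cells can still make defective RNA. Splicing outcomes are not uniform across labs, so she should amplify from exon 5 to exons 7 and 8 in all groups and sequence even faint products. She should leave the dose alone until she has identified that RNA.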